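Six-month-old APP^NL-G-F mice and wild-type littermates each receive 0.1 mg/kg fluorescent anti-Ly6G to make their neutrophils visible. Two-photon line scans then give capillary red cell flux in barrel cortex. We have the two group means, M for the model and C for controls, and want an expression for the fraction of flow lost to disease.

Most people would first calculate d = 1 − M/C. However, both means come from treated animals. Even this non-depleting dose can raise flow in amyloid mice, probably by loosening adherent neutrophils, whereas wild-types have few stalls to relieve.

Let untreated flows be M₀ and C₀, and the fractional rises caused by antibody be a and w. Then M = M₀(1 + a) and C = C₀(1 + w). Substitution gives:

Untreated deficit = 1 − M₀/C₀ = 1 − (1 − d)(1 + w)/(1 + a).

The injection cancels only when a = w, which equal dosing does not ensure. Hypothetically, d = 0.12, a = 0.10 and w = 0 give 20%.

Evidence is sparse and varies among laboratories, so measure a and w yourself. Follow the same vessels before and after injection in age-matched mice of both genotypes, using vehicle controls for drift. Propagate the uncertainties and check against their baseline deficit. Without calibration, report d as a post-antibody value and probable underestimate. In future, measure M₀ and C₀ directly before labelling.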